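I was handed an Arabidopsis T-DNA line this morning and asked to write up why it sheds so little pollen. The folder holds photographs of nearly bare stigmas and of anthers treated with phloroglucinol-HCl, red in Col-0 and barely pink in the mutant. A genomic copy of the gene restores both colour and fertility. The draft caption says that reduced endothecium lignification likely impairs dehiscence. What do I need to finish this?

Phloroglucinol mainly detects coniferaldehyde residues, so nearly colourless anthers can retain lignin autofluorescence and open on time. Mine could be shedding little because the pollen aborts inside. The rescue cannot decide this, since one gene can affect colour and fertility independently.

I will section stages 11 to 13 and Alexander-stain intact anthers alongside Col-0. Closed or late-opening anthers holding pollen would support failed dehiscence, while normal opening with green, collapsed grains would mean abortion. Until I have looked, even "likely" goes too far, and my caption will call the cause undetermined.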